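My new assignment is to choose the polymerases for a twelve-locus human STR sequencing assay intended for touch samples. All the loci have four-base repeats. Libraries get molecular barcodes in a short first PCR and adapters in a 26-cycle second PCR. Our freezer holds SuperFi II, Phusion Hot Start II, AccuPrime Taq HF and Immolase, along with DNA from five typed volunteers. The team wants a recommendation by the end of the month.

First I must measure stutter with each enzyme in the barcoding step, using the same unmixed volunteer DNAs and a single adapter enzyme throughout. Picking the best fidelity rating would address substitutions, whereas stutter comes from slipped strands. Even Phusion and SuperFi II, which each combine proofreading with a DNA-binding domain, can sit about twofold apart, with Phusion lower.

The 26 cycles look like the bigger target, but the barcoding enzyme can have more effect even before reads are collapsed. Collapsing should cut stutter to around a third without closing the relative gap, since early mistakes can dominate their families.

Here is my bench plan.

1. I will start from a 10 µL Phusion reaction containing its buffer, 0.1 U enzyme, 1 ng DNA, 40–100 nM of each primer, 0.2 mM dNTPs, 2.5 mM MgCl₂ and 0.5 M L-carnitine. It gets four cycles with six-minute annealing near 59 °C. The other enzymes will run alongside in their own buffers.
2. I will check the STR-assigned fraction under these lean conditions. AccuPrime and especially Immolase may waste most of the reads.
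3. At each locus, I will calculate three proportions: n−1, n+1 and other erroneous reads, each over all assigned reads.
4. I will repeat that after consensus, dropping families with fewer than three reads. I expect more leftover substitutions from AccuPrime and Immolase.
5. I will look inside wrongly called families. Complete absence of the volunteer's true sequence points to an error during barcoding.
6. With that enzyme chosen, I will compare adapter enzymes, expecting modest differences.
7. I will derive stutter thresholds for the final pair and require fresh ones whenever an enzyme or lot changes.

My expectations have a slim basis, and our repeat lengths, cycling and lots could shift them. The recommendation will rest on what our own libraries show.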